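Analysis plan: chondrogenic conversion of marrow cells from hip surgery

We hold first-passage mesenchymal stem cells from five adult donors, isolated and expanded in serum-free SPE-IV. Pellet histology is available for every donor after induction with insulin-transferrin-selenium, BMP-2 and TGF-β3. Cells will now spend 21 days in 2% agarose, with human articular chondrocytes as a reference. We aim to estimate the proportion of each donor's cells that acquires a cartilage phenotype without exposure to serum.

The primary condition will be induction medium containing 5% SPE-IV from casting through day 21. Without this supplement, such cells can die in agarose even though their pellets differentiate and reference chondrocytes remain healthy. Each donor will also contribute unsupplemented disks, because the benefit has been described by only one laboratory and its size is uncertain.

Survival will be analyzed first. On day 10, we will stain undigested disks and calculate viability as live cells divided by live plus dead cells. We will average disks within each donor and condition, then report each donor's supplemented minus unsupplemented difference. Chondrocyte viability will not count as evidence that the medium is adequate.

Conversion will be the percentage of live cells positive for procollagen IIB by flow cytometry after agarase release on day 21. About half the released cells may be dead, possibly through processing, so a fixable viability dye will exclude them. Integrin α10 will be secondary because it undercounts conversion. Absent extracellular collagen II will not be scored as failure, since the protein may still be intracellular.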